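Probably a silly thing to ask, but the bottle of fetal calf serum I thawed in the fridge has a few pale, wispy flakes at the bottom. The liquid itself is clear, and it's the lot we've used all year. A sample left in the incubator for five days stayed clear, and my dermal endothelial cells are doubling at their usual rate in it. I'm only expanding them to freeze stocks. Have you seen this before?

Those flakes are very common in thawed serum, and yours sounds fine to use. They are almost certainly fibrin, sometimes with lipoproteins, which come out of solution during freezing and thawing. Clear liquid, a clean five-day incubation and normal doubling are all the reassurance you need, so carry on expanding and freezing your stocks.

The easiest approach is to let the flakes settle and pipette from above them. If they get in the way under the microscope, spin the serum in sterile tubes at about 400 g for five minutes and use the supernatant. You can also pass the finished medium through a 0.2 µm filter, though neat serum tends to clog it. Any wisps that reach your flasks won't hurt the cells.

With the next bottle, swirl gently now and then as it thaws, and freeze it in 50 mL aliquots. Repeated thawing and long spells at 37°C both encourage more precipitate.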